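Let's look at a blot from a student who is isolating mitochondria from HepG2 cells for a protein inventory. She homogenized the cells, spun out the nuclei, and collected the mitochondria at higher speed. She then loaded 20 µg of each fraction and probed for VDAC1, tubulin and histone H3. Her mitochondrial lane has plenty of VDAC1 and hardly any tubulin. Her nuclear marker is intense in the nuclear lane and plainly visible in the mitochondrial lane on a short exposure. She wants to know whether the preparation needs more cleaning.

It does. There is a circumstance in which such a band would mislead us, and that is when the supposed nuclear marker also lives in mitochondria. The transcription factors c-Jun and Jun-D do so in some human cells, HepG2 among them, and can show up in a perfectly good preparation. But look at what she probed for. Histone H3 is a structural part of nuclear chromatin, and mitochondria do not package their DNA in nucleosomes. We can read her band in the ordinary way: nuclear material has come along with the mitochondria.

So she should resuspend the fraction and repeat the slow spin, at about 720 × g for 7 minutes. She should take just the upper 70% of the supernatant and recover the mitochondria at 10,000 × g for 12 minutes. If the band persists, she may have broken nuclei and should start again with gentler homogenization. Her inventory can begin once a long exposure shows little or no H3 beside a strong nuclear control, with VDAC1 still enriched and tubulin still faint.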